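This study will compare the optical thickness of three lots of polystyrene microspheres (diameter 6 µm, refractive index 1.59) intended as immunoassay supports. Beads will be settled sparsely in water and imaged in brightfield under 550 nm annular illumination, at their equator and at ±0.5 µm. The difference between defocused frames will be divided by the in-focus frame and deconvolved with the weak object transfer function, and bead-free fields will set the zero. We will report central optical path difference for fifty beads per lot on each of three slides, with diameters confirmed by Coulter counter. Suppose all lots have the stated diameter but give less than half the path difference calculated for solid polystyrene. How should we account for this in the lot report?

If I follow light through one bead, what happens to it? The bead sits unchanged in water during settling and imaging, so I expect no swelling or loss of material. But its central ray crosses 6 µm at an index excess of about 0.26, gaining roughly 1.55 µm of optical path. That is 2.8 wavelengths, or nearly 18 radians.

Can a weak object transfer function handle that? It assumes a phase well below about one radian, although small defocus extends its reach to thicker objects with gentle gradients. This bead, however, is a strong ball lens with a focal length of roughly 9 µm. Its rim bends light steeply, possibly outside the objective's aperture, so contrast no longer scales with phase. I would expect substantial underestimation, easily twofold. Bead-free fields only fix the zero, and Coulter sizing only confirms diameter.

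Could the beads instead be porous? Halving the path difference would require over half their volume to be water in all three lots, which is far less likely than a shared reconstruction error.

I would report the shortfall as a probable measurement artifact, with optical thickness undetermined, and would neither reject nor rank the lots on it. I would remeasure in a non-swelling immersion liquid of known index near 1.58, reducing the phase to roughly 0.7 radians, alongside certified solid polystyrene beads.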